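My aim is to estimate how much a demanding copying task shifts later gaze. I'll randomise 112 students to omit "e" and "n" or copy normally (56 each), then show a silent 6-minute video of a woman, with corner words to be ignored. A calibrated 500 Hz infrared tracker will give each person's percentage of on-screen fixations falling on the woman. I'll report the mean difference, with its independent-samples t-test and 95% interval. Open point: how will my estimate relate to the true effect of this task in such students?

I'll trace the number from assignment onward. Randomisation makes the groups comparable, on average, in their usual gaze habits and in how easily their eyes are tracked. They then watch the same video, so any systematic difference in gaze comes from the copying task, whether through effort, irritation or something else.

Next the tracker turns gaze into fixations, and blinks, lost signal and off-screen looks get left behind. Could the demanding task change what is lost? It might make people look away more, but the outcome is explicitly a share of on-screen fixations, so that limits what it describes without making it wrong. Bias would require tracking errors to differ by group and favour one screen region. With a calibrated tracker, a short video and well-separated targets, I expect little of that.

Then each person's fixations become a percentage, and I wonder about bunching near 100%. That would skew the scores, but a difference in sample means is unbiased whatever their shape. The test needs only that difference to be approximately normal, and with 56 per group it should be. Under the null, equal groups with the same skew largely cancel each other's asymmetry. It would take something extreme, such as nearly everyone at 100% with a few very low scores, to upset the test, and that would tend to make it conservative.

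Finally, the difference is reported whatever its significance, so nothing filters out small estimates. I therefore expect an essentially unbiased estimate of the task's true average effect on this percentage, about equally likely to fall above or below it. Its standard error will be about 0.19 within-group standard deviations, and the 95% interval will extend about 0.37 either side, or 3.7 points if the standard deviation were 10. Such intervals will cover the true effect close to 95% of the time, so the plan stands.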